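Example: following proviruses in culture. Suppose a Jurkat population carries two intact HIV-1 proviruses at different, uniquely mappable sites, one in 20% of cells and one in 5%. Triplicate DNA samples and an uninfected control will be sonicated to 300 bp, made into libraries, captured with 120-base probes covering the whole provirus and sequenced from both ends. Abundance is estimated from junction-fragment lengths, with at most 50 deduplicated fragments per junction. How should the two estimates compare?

The readout responds to the number of distinct shear points in the host DNA beside each provirus. Sonication breaks each genome at a nearly random position, so different fragment lengths represent different input molecules, while PCR copies collapse together. The host sequence identifies the integration site. Both proviruses have two junctions and present essentially the same terminal sequences to the probes, so their recovery should be similar, with modest differences from flanking base composition.

The main way to hide signal is for independent molecules to break at the same position and be counted once, which penalises the commoner provirus more. This becomes serious when the molecule count approaches the number of usable lengths, roughly 150 to 250 in a 300 bp library. With 200 equally likely lengths, 50 molecules would give about 44 distinct values, whereas 12 or 13 molecules would give about 12. The ratio would fall from 4 to roughly 3.6. Uneven shearing would compress it somewhat further, but at these counts the bias is small and a length-based statistical estimator can largely correct it.

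Other material could supply viral reads, including unintegrated DNA, new integrations if the virus spreads, and ligation chimeras. Unintegrated DNA has no host junction, however, and new integrations and chimeras would be scattered across the genome. None should repeatedly reproduce either specific junction with different shear points. If a provirus were absent, its site would show no fragments or an occasional stray read, as expected in the uninfected control.

The provirus in 20% of cells should therefore give about four times the abundance estimate of the one in 5%, or about 80% and 20% of their combined signal. Uncorrected length counts may give a slightly lower ratio, and individual replicates will scatter because the rarer junctions yield only around a dozen fragments each.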